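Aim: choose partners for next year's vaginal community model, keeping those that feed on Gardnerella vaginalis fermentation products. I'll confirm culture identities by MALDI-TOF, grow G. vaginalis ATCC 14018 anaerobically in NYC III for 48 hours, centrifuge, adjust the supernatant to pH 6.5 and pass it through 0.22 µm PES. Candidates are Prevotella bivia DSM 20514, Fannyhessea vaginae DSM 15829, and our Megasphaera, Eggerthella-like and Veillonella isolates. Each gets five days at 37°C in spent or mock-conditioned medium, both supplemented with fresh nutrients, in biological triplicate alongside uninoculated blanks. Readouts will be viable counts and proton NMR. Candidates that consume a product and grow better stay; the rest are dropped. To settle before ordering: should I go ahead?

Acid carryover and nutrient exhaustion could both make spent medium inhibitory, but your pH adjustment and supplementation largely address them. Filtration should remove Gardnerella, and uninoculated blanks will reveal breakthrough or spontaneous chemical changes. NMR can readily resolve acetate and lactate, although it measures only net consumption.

A candidate can only consume what the donor has made, though. Does ATCC 14018 make everything that G. vaginalis normally does? You will drop partners of the species on the evidence of this one strain, and type status says nothing about whether its pathways are intact. MALDI-TOF confirms only the name, and a strain missing one fermentation branch can still grow well in rich medium.

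Besides acetate and lactate, Gardnerella produces formate through pyruvate formate-lyase, so one broken gene could remove that product altogether. Formate is a common electron donor for anaerobes, and your Eggerthella-like isolate is a plausible user. Offered none, it could show neither consumption nor better growth in every replicate, with all controls looking normal. That is too costly a risk to leave untested when rejection is final.

I would order a second isolate, such as UPII 315-A, and verify the donors before making spent medium in bulk. Grow both in triplicate for 48 hours and measure formate, acetate and lactate by NMR against uninoculated NYC III. Run the screen with a strain confirmed to secrete all three, replacing ATCC 14018 if formate is missing.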